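Dear colleague,

Nanopore sensing is meant to identify peptide contaminants in water from the dip in current as each enters a tiny channel. When events are scarce, one wants to add sample. But excess peptide can jam the channel, possibly by sticking or by entering in pairs, and usable events become scarcer still.

Cell biologists face a similar surprise when choosing safe doses of an alcohol-based plant extract. The strongest dose can leave gut cells looking intact while weaker ones make them leak, perhaps because the injurious substances precipitate when concentrated. In both trades, a generous helping of hydrophobic material is a poor guide to a modest one.

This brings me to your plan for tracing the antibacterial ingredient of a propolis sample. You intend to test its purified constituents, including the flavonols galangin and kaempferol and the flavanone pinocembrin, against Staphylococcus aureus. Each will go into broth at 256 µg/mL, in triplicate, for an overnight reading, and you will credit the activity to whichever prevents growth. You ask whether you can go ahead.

Your constituents are hydrophobic too, and 256 µg/mL is your generous helping. Bacterial growth there could be as deceptive as the unproductive pore or the intact gut cells. You might give pinocembrin all the credit while overlooking a more potent flavonol. The resemblance is one of pattern, since nobody has established the mechanism for flavonols.

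Some of them can inhibit S. aureus over a very short range, failing again at twice or four times the lowest effective dose. Galangin may do best around 16–32 µg/mL. This isn't seen in every lab, so test it in yours. Nor can you simply move everything lower, as the pore user does, because pinocembrin may need 128 or more.

Before going ahead, give each constituent seven twofold dilutions, from 512 to 8 µg/mL, with the same solvent content and matching cell-free blanks. Inspect every well, never average across doses, and call a constituent inactive in that range only if the whole row grows uninhibited.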